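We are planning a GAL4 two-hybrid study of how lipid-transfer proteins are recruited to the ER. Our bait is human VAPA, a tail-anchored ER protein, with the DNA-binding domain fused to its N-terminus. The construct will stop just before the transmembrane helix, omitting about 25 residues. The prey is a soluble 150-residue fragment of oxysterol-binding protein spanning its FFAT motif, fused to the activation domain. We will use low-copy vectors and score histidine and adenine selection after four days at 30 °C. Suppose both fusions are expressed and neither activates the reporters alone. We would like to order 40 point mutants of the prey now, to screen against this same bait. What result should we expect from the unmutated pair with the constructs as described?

My first worry with an ER protein is whether it can reach the nucleus. Full-length VAPA could be held in the membrane, but this bait lacks the tail anchor, so I expect a soluble protein carried in by the GAL4 domain's nuclear localization signal.

Does the truncation remove anything needed for binding? FFAT motifs bind the N-terminal MSP domain, far from the cut. The transmembrane helix contributes to VAPA dimerization, but the coiled coil remains and the GAL4 domain itself dimerizes. I also see little danger of the fusion covering the binding site, which lies across a face of the folded domain.

Next I wonder whether the prey is in a state to bind. Some FFAT-like motifs need phosphorylation that yeast might not supply, but OSBP has a conventional motif with the required acidic residue already present. It binds as a short extended peptide, so 150 residues should be ample, and a fragment of that size around the motif excludes the Golgi-targeting PH domain.

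Could the prey be diverted on the way? Yeast has its own VAP, Scs2, which recognizes FFAT motifs and could hold some at the ER. That binding is reversible, however, and the activation-domain fusion has its own nuclear import signal, so I would expect it to reduce the signal at most.

Finally, the interaction is of roughly micromolar affinity, and low-copy expression could make the stringent adenine reporter slow. Still, that is within ordinary two-hybrid reach, and four days allows time for growth. Failed expression and autoactivation are excluded by your premises.

I expect the unmutated pair to score positive, growing without histidine and probably without adenine, perhaps more slowly. I am fairly confident of the interaction, somewhat less so of its strength on adenine selection, and I would order the 40 mutants now.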